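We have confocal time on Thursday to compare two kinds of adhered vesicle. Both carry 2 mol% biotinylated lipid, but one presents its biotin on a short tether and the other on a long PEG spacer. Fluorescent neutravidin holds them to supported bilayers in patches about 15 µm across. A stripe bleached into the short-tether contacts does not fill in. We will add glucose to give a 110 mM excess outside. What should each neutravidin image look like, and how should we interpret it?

Expect both patches to develop dark holes in a fairly even bright field, without strong rims. The persistent stripe might suggest that short bonds must snap in place, but it only shows that they barely diffuse. Once a water blister stretches them, they are driven intact toward closer contact. Your 110 mM step should be ample to open blisters.

1. Predict their size from √(αz/K), using Darcy water mobility α, gap height z and membrane water permeability K. The wider PEG gap should give larger holes.
2. Predict fractional inward spread from √(D/(RKΔΠ)), using gap solute diffusivity D, patch radius R and pressure jump ΔΠ. The cramped short-tether gap should keep holes nearer the edge. Treat both scalings as qualitative guides.
3. Include a lipid dye and start both channels before adding glucose. Each hole should coincide with a dome, and the patch should widen by about their combined area.
4. Track summed neutravidin signal in the adhered region, correcting for background and bleaching. Constancy favours displacement, while loss points to breakage. Conservation is only modestly documented, so establish it yourselves.

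Compare the earliest frames, since PEG contacts can heal within minutes to tens of minutes.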